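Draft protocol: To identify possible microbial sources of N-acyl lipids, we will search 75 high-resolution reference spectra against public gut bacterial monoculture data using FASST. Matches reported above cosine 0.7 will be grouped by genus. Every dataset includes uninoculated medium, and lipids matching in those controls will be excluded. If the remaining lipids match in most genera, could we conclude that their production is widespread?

Comments: Carry-over from the growth medium is the usual objection, and the uninoculated controls address it.

However, presence is being decided from an abbreviated form of each observation. Abbreviation tends to blur distinctions, probably by discarding what would have counted against a match, so unrelated observations can collect under one name.

In this case, assorted bacterial metabolites could be recorded as your lipids on the strength of a few fragments. A trait confined to a few genera would then look general. Spurious hits in the medium could also exclude real products. The proposed result would supply candidates only, and all hits, including those in controls, need rescoring on raw spectra before genera are counted.

1. Retrieve the original scan for every hit, and set aside any that are inaccessible.
2. Recompute the cosine from unfiltered peak lists, with one-to-one pairing within 0.02 Da.
3. Keep scores above 0.7, starting with a minimum of three matched ions, and record survival for each query.
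4. Apply the medium exclusion to the survivors, and then count samples by genus.
5. Report the distribution as putative, and confirm key producers against standards under identical conditions.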